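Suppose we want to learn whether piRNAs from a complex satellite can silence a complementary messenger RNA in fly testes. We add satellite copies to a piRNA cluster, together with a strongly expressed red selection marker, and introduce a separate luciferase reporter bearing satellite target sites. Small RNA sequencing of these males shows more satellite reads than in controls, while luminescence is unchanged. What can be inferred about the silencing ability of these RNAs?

Let B be the native RNA abundance and A the amount added. Sequencing reports B + A. If a fraction f of the added RNAs is functional, and each functional unit represses by s, the extra repression is roughly s × f × A.

Unchanged luminescence with positive A therefore permits two explanations: s is near zero, or f is. More reads refine A, and more flies refine the product, but neither separates s from f.

The selection marker's strong promoter could lower f by altering transcript production or routing. That mechanism is conjectural, and the evidence comes from one construct, so test it by removing the promoter. Flank the marker with loxP, excise it with Cre, outcross Cre, and confirm by PCR that only the marker was lost. Repeat both measurements on matched parental, marked and unmarked flies.

Next, increase B, which bypasses the construct. Kipferl loss qualifies only when replicate small RNA libraries show B rising in testes of the reporter genotype, and even then it perturbs other repeats.

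Repression that emerges after excision and also follows increased B indicates probable masking. Continued failure despite extra RNA constrains only the dose tested.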